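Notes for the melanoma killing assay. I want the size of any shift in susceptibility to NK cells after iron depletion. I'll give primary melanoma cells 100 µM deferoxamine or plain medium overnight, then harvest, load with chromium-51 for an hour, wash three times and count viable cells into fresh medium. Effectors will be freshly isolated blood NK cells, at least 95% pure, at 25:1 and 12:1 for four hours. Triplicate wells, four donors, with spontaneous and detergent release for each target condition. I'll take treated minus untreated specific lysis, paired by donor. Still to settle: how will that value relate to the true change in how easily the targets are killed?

What I measure is the fraction of releasable chromium that NK cells set free, so I need to ask whether deferoxamine could change that fraction without changing killing.

My first thought is that it is a metal chelator. Chromium enters as chromate, which deferoxamine does not appreciably bind, and is then reduced to chromium(III) and retained. Residual intracellular drug might capture some, but chromium(III) exchanges ligands slowly, and the cell offers abundant competing ones. Iron depletion could also alter cell size and uptake. Still, each condition has its own spontaneous and detergent release, so even a twofold difference in loading cancels. To mislead me, treatment would have to substantially change the share of label escaping from a killed cell relative to detergent, and I have little reason to expect that.

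Next I wonder about toxicity. Overnight treatment at 100 µM could leave some targets leaky. Counting viable cells and subtracting their own spontaneous release handles modest damage. I would worry if spontaneous release exceeded roughly 25 to 30% of maximum or differed sharply between conditions, but I will see that directly. If stressed cells die more readily when attacked, that is part of the susceptibility I want to measure.

Could the drug reach the NK cells? Harvesting, labelling and three washes should dilute it by many thousandfold, and the amount held inside the targets is tiny relative to the well volume. That should not matter over four hours.

I therefore expect treated minus untreated specific lysis to be a fair estimate of the true change, in both direction and approximate size, without a systematic correction. I will report it in percentage points, paired by donor and separately at 25:1 and 12:1. It describes four-hour killing at those ratios, and if lysis approaches a plateau at 25:1, the 12:1 value will show the shift better.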